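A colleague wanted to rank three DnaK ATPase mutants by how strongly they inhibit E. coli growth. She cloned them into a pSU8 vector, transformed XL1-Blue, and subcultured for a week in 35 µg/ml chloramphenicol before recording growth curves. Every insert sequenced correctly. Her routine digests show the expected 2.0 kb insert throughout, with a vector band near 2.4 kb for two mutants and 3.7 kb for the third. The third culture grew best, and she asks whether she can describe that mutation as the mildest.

Growth curves recorded after a week of subculture describe whichever cells prevailed during that week. XL1-Blue carries IS10, which can jump to a site about 50 bp before the cat start codon. Its outward-facing promoters probably improve resistance in struggling cells, so routine chloramphenicol can enrich the altered plasmid. The insert stays correct while the backbone gains 1.3 kb, exactly the difference between 2.4 and 3.7 kb.

The ranking is therefore unsupported. The third mutant could even be especially burdensome, with its growth reflecting a changed vector.

She should first repeat the digests beside her starting DNA, using enzymes that release the insert without cutting IS10. A lane containing both backbone sizes indicates a mixed population. She should then amplify across the cat promoter and sequence, looking for IS10 bounded by a 9 bp duplication. All three mutants need checking, because susceptibility can turn on a single substitution.

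The essential repair is to restart from unaffected clones with about 10 µg/ml chloramphenicol in plates and broth from transformation onwards. She must confirm that this stops untransformed XL1-Blue, raising it no further than needed. She should minimise passages, retain the starting DNA and consider moving the whole set into a verified IS10-free host.

Support for that dose is limited, and the resistance mechanism is inferred. She can settle the dose for her plasmids by passaging them at both 10 and 40 µg/ml, with 1:1000 dilutions daily for six days. Each day's minipreps should be compared with the starting DNA and a stable control plasmid.

Finally, she should repeat the growth curves with all mutants at the same low dose and digest DNA from the cultures actually measured. Mild selection does not rule out insertions or deletions, so only cultures with an intact backbone and insert should enter the ranking.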